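An orange pigment, carotene, can cling to a photosynthetic complex through two sucrose gradients. If mutant and normal preparations carry different amounts, their spectra suggest that the complex's own pigments have changed. A further gentle gradient can remove the supposed change.

On cultured epithelium, unpolarised cells lying above the sheet can take up a reporter. A flattened image places them within the layer, exaggerating delivery, until a side view reveals them. Both errors arise because the measurement cannot distinguish "on" from "in".

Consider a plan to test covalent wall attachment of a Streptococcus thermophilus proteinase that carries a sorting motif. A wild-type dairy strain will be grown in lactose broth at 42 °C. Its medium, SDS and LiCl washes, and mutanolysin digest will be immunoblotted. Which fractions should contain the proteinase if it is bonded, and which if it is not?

Wall digestion also erases the difference between on and in, adding adherent material to true components. Tightly bound proteinase is the counterpart of the carotene or overlying cell. Bonded enzyme should appear mainly in the digest, but unbonded enzyme might too, and be misclassified. Imaging cannot resolve a bond, and surviving another mild wash would not prove one.

A digest-only band means tight association. Enterococci lacking all sortases can give exactly this result; in the dairy strain, that remains a possibility to test. Compare a sorting-motif mutant with the wild type, using separate aliquots for 0.5% SDS (25 °C, 90 minutes) and 1 M LiCl (42 °C, one hour), and loading equal cell equivalents. Increased release from the mutant into medium or washes supports motif-dependent anchoring. Identical patterns call for mass spectrometry to seek the peptidoglycan-linked peptide.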